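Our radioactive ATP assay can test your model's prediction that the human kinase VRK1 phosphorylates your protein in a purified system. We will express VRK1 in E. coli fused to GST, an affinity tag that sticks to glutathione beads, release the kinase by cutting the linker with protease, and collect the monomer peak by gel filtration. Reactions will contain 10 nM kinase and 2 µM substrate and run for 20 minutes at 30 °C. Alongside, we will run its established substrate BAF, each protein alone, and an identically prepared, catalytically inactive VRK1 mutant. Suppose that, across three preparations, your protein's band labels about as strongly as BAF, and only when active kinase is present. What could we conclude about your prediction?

A radioactive band tells us that phosphate has ended up at a certain position on the gel, so we first need to know which enzyme put it there. Bacterial proteins can accompany a recombinant kinase through purification. However, they should also accompany the identically prepared inactive mutant, and any kinase contaminating the substrate would show up when that protein is incubated alone. Labeling that requires active VRK1 across three preparations makes either source very unlikely.

VRK1 also phosphorylates itself, which could mislead us if it ran close to our protein. The kinase-only lane would reveal that band, though, and at 10 nM against 2 µM there is two hundred times less kinase than substrate. Autophosphorylation is a poor explanation for a signal as strong as that of BAF.

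The tag could matter because GST dimerizes, and holding two kinase molecules together can change their behavior. Here it is cut off and the monomer is collected, so that concern falls away. BAF labeling confirms that the released enzyme works.

That leaves the possibility that we are forcing a reaction, since kinases can label poor substrates given enough enzyme and time. Twenty minutes at 30 °C with 10 nM enzyme is a modest exposure. Labeling even 5% of the substrate would mean 100 nM product, or ten turnovers per kinase. BAF could be approaching a plateau, and the two proteins may have different numbers of sites, so similar bands need not mean equal catalytic efficiency. They do indicate substantial phosphate transfer, and the prediction does not depend on equal rates.

We could conclude with high confidence that the prediction is confirmed: VRK1 directly phosphorylates the protein in a purified system, with labeling comparable to an established substrate under these conditions. The experiment should go ahead as planned.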